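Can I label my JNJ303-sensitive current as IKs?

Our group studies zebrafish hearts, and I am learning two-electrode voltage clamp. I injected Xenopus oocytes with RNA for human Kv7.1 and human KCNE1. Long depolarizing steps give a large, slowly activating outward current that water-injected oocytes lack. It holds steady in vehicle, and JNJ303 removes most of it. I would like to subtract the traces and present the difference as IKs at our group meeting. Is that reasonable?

Yes, go ahead. The time to distrust JNJ303 is when its potency on mammalian channels is assumed to hold in another species. It is over a thousand times weaker on zebrafish Kv7.1/KCNE1, yet it still prolongs zebrafish ventricular action potentials, probably through a different target. Claims about those hearts need evidence of a longer late phase and a bigger response with IKr blocked.

You expressed the human subunits, though, and that is the very channel this drug is known to inhibit strongly. Your water and vehicle controls already cover the ordinary concerns about background current and rundown.

Use the same voltage protocol before the drug and after block has leveled off. At each voltage, subtract the drug trace from the baseline trace, then plot the difference at the end of the pulse against voltage. For percent inhibition, use 100 × (1 − current in drug / baseline current), with leak-corrected values. Label the figure "JNJ303-sensitive IKs, human Kv7.1/KCNE1," and give the concentration and number of oocytes.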